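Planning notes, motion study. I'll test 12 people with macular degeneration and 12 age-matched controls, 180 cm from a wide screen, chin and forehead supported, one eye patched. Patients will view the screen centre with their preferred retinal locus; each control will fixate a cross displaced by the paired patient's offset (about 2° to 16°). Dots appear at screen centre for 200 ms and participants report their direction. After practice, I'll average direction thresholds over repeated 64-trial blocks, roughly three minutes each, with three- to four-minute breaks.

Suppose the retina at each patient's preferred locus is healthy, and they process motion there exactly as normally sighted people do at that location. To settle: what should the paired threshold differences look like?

Your comparison depends on the dots reaching the same retinal location in both members of a pair. Displacing the control's cross achieves that, provided it sits where the patient's fovea points, so that the offset matches in direction as well as size.

One asymmetry is that controls must hold their eye up to 16° from straight ahead, which could make fixation less steady. That angle is well within the comfortable range of eye rotation, however, and three-minute blocks with equally long rests should cause little fatigue. Healthy fixation should stay within roughly half a degree, whereas appreciably changing a direction threshold would probably take a consistent shift of a few degrees at your larger offsets. At the small offsets, where position matters more, gaze is almost straight ahead. Drift within 200 ms amounts to only minutes of arc.

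Controls might also glance towards the dots and gain a foveal advantage. A reactive saccade takes about as long as the whole presentation, so they would have to abandon the cross in advance on many trials, which is unlikely in practised, cooperative observers.

Under your supposition, the paired differences should scatter around zero, with no consistent advantage for either group and no trend with offset. Absolute thresholds may rise from the 2° pairs to the 16° pairs, but they should rise together, so the pairing removes that effect.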